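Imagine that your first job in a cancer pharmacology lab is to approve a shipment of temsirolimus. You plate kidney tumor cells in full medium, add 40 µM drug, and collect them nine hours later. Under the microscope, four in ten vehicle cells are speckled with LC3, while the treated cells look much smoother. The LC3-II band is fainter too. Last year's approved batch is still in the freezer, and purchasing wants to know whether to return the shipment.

Before you return it, think of a sink. The water level depends on both tap and drain, just as LC3-II reflects formation divided by the clearance rate constant. In cells already busy with autophagy, an mTOR inhibitor can open the drain more than the tap. Demanding a rise would then reject working drug.

So ask the approved batch which way the signal should move. Run it at least three times with the same dose, timing, medium and density, and take your limits from its treated-to-vehicle ratios. You need this check because the evidence for a fall comes from a single line at a high dose.

Then plug the drain. Compare vehicle and drug, each with and without 40 µM chloroquine, and watch viability. If the approved batch lowers LC3, accept the shipment when puncta and LC3-II fall within those limits, chloroquine prevents the fall, and phospho-S6 vanishes in the drug-only sample. If the approved batch fails, or chloroquine alone builds up nothing, the run tells you nothing about the shipment.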